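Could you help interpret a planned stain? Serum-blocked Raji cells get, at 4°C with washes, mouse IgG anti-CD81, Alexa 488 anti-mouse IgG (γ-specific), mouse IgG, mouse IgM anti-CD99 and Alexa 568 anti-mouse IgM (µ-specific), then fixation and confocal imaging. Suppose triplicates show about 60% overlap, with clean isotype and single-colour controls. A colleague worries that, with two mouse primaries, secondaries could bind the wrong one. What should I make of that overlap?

If this experiment gave false overlap despite clean controls, the suspect would be a step that needs both primaries present. A secondary binding the wrong primary could escape single-colour controls containing only matched pairs. However, these secondaries distinguish heavy-chain class, and γ and µ chains are quite different. The Alexa 488 reagent is also washed away before the IgM arrives, and the intervening mouse IgG occupies its free binding arms. The remaining route is anti-µ binding mouse IgG, which would have to supply much of the red signal to explain 60% overlap. That is unlikely for a µ-specific reagent, and omitting only anti-CD99 would confirm it. Binding to the Raji cells' own human IgM would already have appeared in the isotype control.

Staining before fixation is another step those controls cannot assess, because antibodies can cluster proteins on living cells. Keeping everything at 4°C suppresses capping and internalisation. Small patches may still form, but with no bridge between the two antibody systems, they should not systematically pull unrelated proteins together.

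The overlap is therefore best read as real partial colocalization of CD81 and CD99 on the antibody-labelled cell surface, and the shared mouse origin is no reason to redesign the stain. As with any confocal measurement, this means that the proteins occupy the same regions at roughly 200 to 300 nm resolution. It does not mean that 60% of the molecules are bound together, which would require separate evidence of molecular association.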